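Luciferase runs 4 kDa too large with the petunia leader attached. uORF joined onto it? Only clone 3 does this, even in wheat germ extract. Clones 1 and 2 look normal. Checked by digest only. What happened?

Yes, most likely clone 3 has a mutation that joins the uORF to luciferase. An extra 4 kDa is about 36 residues, or 110 nucleotides, so see whether the upstream AUG lies about that far ahead of the luciferase start. Two normal clones point to that particular plasmid, and the wheat germ result argues against splicing or a cell-specific modification. A digest would miss a change this small.

If the uORF is normally out of frame with luciferase, suspect a small insertion or deletion before its stop, which could both bypass the stop and align the frames. If it is already in frame, one substitution in the stop codon would do it, provided no other stop intervenes. Less likely are a new in-frame AUG in the leader, or a damaged luciferase stop that extends the protein into the vector. The latter mainly matters if you amplified luciferase or the backbone by PCR.

Sequence all three clones, using the same preps you expressed. Whole-plasmid sequencing covers every possibility at once. For Sanger, use a reverse primer about 100 to 150 bases inside luciferase and read back through the leader. Translate from each upstream AUG, and look closely at primer-derived sequence and junctions, where single-base deletions are common. If that region is clean, read across the luciferase stop. If the trace is mixed, retransform and pick single colonies.

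Carry on with clone 1 or 2 once its sequence checks out, since a normal-sized protein doesn't prove the uORF is intact. If neither is right, reclone with a proofreading polymerase. Set aside the activity data from clone 3, because the fusion can change both translation and enzyme activity.

Do keep the plasmid, though. If it is a fusion, the larger band is good evidence that ribosomes initiate at the upstream AUG, which you can confirm by mutating that AUG and seeing the band return to normal size.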